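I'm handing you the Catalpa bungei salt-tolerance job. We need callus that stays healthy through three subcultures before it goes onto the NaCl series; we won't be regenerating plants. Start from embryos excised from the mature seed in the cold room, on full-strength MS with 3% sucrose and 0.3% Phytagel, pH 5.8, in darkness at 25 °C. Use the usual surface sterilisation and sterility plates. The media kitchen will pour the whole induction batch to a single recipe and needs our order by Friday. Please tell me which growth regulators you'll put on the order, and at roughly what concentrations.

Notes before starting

I get one recipe, and it has to produce callus that is still growing after three transfers. The reflex choice is 2,4-D at around 2 mg/L with a little cytokinin. That would probably induce callus, but induction is the easy part with embryos, and I have no need for embryogenic competence.

Catalpa is a woody member of the Bignoniaceae, rich in phenolics and iridoids, so wounded or stressed tissue is liable to darken. A strong, persistent auxin could give me fast, watery callus that browns on subculture. That would be especially damaging here, because browning and lost growth are also how salt injury will show. Darkness helps, but I doubt it removes the risk. This pushes me towards NAA, with enough cytokinin to sustain division.

The opposing worry is that these are mature embryos with ready-made meristems, which may simply germinate or form shoots on a gentler auxin. Cutting across the axis and cotyledons during excision should favour callus, and I can leave organised tissue behind at the first transfer. BA should also restrain the rooting that NAA alone would encourage. Somewhat compact callus is acceptable for a comparison on plates.

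Cold storage might have reduced seed vigour, but that would change how many embryos respond more than which regulators they need, and excision removes any restraint from the seed coat. Full-strength MS is rich for some woody tissues, though embryos generally tolerate it, and its salts will be the same across the NaCl series. Neither point changes the order, and I see no reason for charcoal, which would bind the regulators.

For Friday I will order 6-benzyladenine at 2 mg/L and NAA at 0.5 mg/L in the specified base, with no 2,4-D. I am fairly sure this will give callus, and moderately confident it will last, since the concentrations are my judgement for an untested seed lot. I will transfer only pale, growing tissue about every three weeks, before browning can take hold.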